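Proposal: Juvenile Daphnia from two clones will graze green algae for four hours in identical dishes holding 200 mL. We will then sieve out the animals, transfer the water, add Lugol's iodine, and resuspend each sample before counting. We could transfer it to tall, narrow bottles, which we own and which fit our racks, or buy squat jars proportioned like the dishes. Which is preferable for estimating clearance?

Review: A move from wide containers to narrow ones catches the eye, since an enclosure's proportions can alter any rate that depends on its occupants' movements. Daphnia clear less as water depth rises relative to diameter, probably because they spend more time ascending and resting, and meet less food. Grazing in those bottles would give lower values than grazing in the dishes.

For that to happen, though, there must be animals swimming in the bottles. Yours are sieved out beforehand, so the amount eaten is settled before the water changes shape. Use the bottles you own, and count as planned. Matching jars would add nothing.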